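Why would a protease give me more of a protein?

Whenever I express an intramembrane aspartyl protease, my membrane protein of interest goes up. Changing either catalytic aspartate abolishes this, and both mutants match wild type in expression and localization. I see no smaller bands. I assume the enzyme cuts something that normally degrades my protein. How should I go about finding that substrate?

First find out whether anything needs to be cut. The enzyme could be holding your protein in its active site and shielding it from degradation. If that grip needs the aspartates, you would get exactly these results, however well the mutants are expressed and localized. This idea rests on a single protease and partner, without a structure, but you can test it.

Disable cleavage through the conserved PAL motif, leaving the aspartates in place. Try a few substitutions and pick a normally expressed, correctly localized one that fails to process an established substrate. Then repeat your experiment, scaling normalized protein levels so that vector is zero and wild type is one, with error estimates from replicates. Measure co-immunoprecipitation for every construct too, correcting for how much target comes down.

Your substrate hunt makes sense if all the dead enzymes sit near zero and still bind. Losing binding as well leaves things undecided. If the PAL mutant sits near one, cleavage is not required, and you should check mRNA and turnover to test for stabilization.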